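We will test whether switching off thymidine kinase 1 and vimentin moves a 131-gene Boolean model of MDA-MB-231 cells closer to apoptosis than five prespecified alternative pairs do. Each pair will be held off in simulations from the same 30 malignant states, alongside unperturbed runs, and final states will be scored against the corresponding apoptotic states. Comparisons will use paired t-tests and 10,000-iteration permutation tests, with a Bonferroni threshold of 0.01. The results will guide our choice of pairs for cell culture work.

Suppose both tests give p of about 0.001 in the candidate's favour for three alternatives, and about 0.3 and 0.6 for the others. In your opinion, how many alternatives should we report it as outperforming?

The threshold of 0.01 is a family-wise error rate of 0.05 divided among five prespecified comparisons. Bonferroni is conservative, particularly when comparisons share a candidate and the same starting states, so it is natural to ask whether another adjustment would change the count. That would require p-values near the boundary, and none is. The three values of about 0.001 become about 0.005 after Bonferroni adjustment, comfortably below 0.05, and would also pass under Holm or Benjamini–Hochberg. The values of 0.3 and 0.6 fail even without adjustment. The choice of correction therefore makes no difference here, and 10,000 permutations give enough resolution to separate 0.001 from 0.01.

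The authors should report that switching off thymidine kinase 1 and vimentin outperformed three of the five alternatives in moving the model towards apoptosis, with both tests in agreement. For the other two, they should state that no significant difference was detected, which does not establish equivalence. Those two pairs remain reasonable comparators to take into cell culture alongside the candidate.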